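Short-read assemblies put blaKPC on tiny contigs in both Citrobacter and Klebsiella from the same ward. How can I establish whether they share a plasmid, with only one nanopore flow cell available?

Barcode both isolates and run them together, since one MinION flow cell is ample to close both genomes and compare the complete plasmids. The tiny contigs probably reflect repeats around blaKPC, often within Tn4401, which long reads will span.

- Grow each with an ertapenem disc and harvest near it to retain the plasmid. Extract total DNA gently, without vortexing.
- Use the rapid barcoding kit on an R10.4.1 flow cell, with about 200 ng per isolate. Aim for 50 to 100-fold coverage and a read N50 above 10 kb. Ligation barcoding gives more yield but can miss small plasmids.
- Basecall in super-accuracy mode, assemble with Hybracter or Flye, and polish with your short reads. If a plasmid won't close, try Unicycler.
- Confirm that reads span blaKPC and both flanks, type the plasmids with MOB-suite, and align them end to end.

Near-identical backbones with only a few SNPs and the same insertion site support a shared plasmid, even with some rearrangement. The same transposon on different backbones suggests transposition or separate acquisition. Check matches against PLSDB and patient movements, because a widespread plasmid is weaker evidence of transfer on your ward.

There is room for about a dozen isolates, so include other local KPC producers and any from sinks. Stop once you have enough coverage and wash the flow cell, saving capacity for a repeat.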